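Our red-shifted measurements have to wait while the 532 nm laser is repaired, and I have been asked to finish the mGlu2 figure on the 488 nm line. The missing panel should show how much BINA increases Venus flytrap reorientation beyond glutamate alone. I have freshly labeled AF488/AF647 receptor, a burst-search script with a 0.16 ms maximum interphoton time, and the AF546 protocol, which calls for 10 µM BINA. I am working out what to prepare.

The line I must change is the BINA dose. BINA raises fluorescent background at 488 nm, and 10 µM against 50 pM receptor means 200,000 ligand molecules per protein. Even a feeble glow could swamp my bursts. I will use 1 µM, which with saturating glutamate should preserve both visible bursts and full reorientation.

First, I will dilute the receptor to 50 pM in pH 7.4 buffered saline with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Both samples get 10 mM glutamate. One gets 1 µM BINA from a tenfold weaker stock, and the other gets matching solvent.

Second, I will record blanks without protein, with and without ligand, at the power I intend to use. My script's threshold is roughly 1/(0.16 ms), or 6 kHz, and the blanks must fall well short of it. I cannot look this up, because BINA's background is known only qualitatively from one setup.

Third, I will calculate corrected counts = raw counts − background rate × burst duration, separately for each channel and condition. Borrowing the glutamate-only background could leave extra donor counts in the BINA sample, lowering FRET and raising stoichiometry. I might mistake that for a ligand effect. Still, this arithmetic cannot rescue undetected bursts, so it is no excuse for staying at 10 µM.

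Fourth, when the green laser returns, I will compare active fractions at 1 and 10 µM on the AF546 reorientation sensor. Agreement will show that the low dose saturates our preparation. Domain closure would be uninformative, because glutamate closes most domains and BINA adds no significant closure. Any new detergent, agonist or variant will need this check again.

Finally, I will present state populations, since raw efficiencies differ between dye pairs, and put each panel's BINA concentration in the legend.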